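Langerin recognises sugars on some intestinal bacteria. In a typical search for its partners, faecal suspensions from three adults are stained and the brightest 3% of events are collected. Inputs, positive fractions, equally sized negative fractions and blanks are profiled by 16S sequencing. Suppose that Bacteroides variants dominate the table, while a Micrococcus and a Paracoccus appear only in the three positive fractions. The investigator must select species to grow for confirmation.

Both the Micrococcus and the Paracoccus deserve a culture test. Removing them as skin and environmental contaminants would confuse where a cell came from with whether it binds. A sorter can concentrate rare residents and intact stray cells alike.

Prepare two lists. The ranked list contains variants found in every input and exceeding 0.1% in at least two. For each donor, multiply the positive-to-input abundance ratio by the gate proportion, here 0.03, and then average. The unranked list contains variants that recur in positive fractions without being detected in the input. Any score for these would merely reflect the chosen pseudocount. Lower their priority if blanks or negative fractions show similar levels, but never for habitat alone.

Grow candidates from each list, covering every species that a chosen variant matches. Titrate langerin through the sorting concentration alongside unstained and detection-antibody-only controls. Specific staining must decline with 20 µg/mL mannan and with 10 mM EGTA.

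How often unranked candidates pass is not established. Describe those that do as binders detected only after sorting, without claiming that they inhabit the gut.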